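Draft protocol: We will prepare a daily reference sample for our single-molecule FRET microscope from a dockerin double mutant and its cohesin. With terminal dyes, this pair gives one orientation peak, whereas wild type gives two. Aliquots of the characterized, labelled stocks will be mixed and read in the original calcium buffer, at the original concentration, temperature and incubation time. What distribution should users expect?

Comments: A mutation and a label occur together here, and their effects on binding can be hard to separate. Similarly, a luminescent fusion possibly blunts the mouse brain clock's response to an added clock protein, despite a normal-looking baseline rhythm. In dockerin, a dye can destabilize one orientation so that a modest mutation seems to abolish it, although it may predominate in unlabelled mutant.

That misleads only when the result is transferred to a differently labelled or unlabelled protein. This reference is the very material that was characterized, under matching conditions, so any contribution from the dyes comes with it. Expect one peak, and proceed as drafted.

1. Mix and incubate the aliquots as specified.
2. Record the usual FRET histogram.
3. Log the peak position as the labelled pair's daily reference value.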